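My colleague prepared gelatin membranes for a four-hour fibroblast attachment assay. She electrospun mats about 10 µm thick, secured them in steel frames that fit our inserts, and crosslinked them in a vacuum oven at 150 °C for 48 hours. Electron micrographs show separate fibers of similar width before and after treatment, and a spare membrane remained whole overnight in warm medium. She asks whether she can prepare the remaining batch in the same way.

Yes, she can. Thin gelatin mats are at risk of losing their pores when they are crosslinked over aqueous glutaraldehyde, because the humid vapor swells the fibers and lets them merge. In that setting, it is worth spinning them onto a thick mat of polyvinylpyrrolidone fibers, which appears to absorb the moisture and is dissolved after mounting.

Her crosslinking takes place in a vacuum oven. It removes water from the gelatin, so there is no humid atmosphere to protect against. Her frames already take care of handling, and the micrographs can be taken at face value. She should continue with her usual procedure.

1. Spin the remaining mats with the same solution, dispensed volume, voltage and room conditions, and confirm the thickness on an offcut.
2. Secure each mat in its frame and keep it in a desiccator until the oven is available. Save an untreated piece for imaging.
3. Load the oven, draw the vacuum before heating, and hold at 150 °C for 48 hours. Let the mats cool under vacuum, then return them to dry storage.
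4. Image treated and untreated pieces at the same magnification. Measure about 100 fibers from each across several fields, and confirm that the pores remain open.
5. Fit the framed membranes into the inserts while they are dry, taking care not to crease them.
6. Disinfect them by the laboratory's normal procedure, rinse with sterile buffered saline and equilibrate in medium. No aldehyde was used, so a glycine quench is unnecessary.
7. Seed the fibroblasts, and carry one cell-free insert through the assay to confirm that this batch also stays intact.

The overnight soak comfortably covers a four-hour experiment. If she later wants to culture for several days, she should first repeat the soak for that full period.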